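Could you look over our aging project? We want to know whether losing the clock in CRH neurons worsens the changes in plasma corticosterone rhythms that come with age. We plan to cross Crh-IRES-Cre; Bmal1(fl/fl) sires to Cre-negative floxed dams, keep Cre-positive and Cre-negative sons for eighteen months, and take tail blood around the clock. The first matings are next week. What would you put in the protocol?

Change the matings before you age anything. Cre-negative dams can give you sons with at most one Cre copy, and one copy of this driver leaves BMAL1 in paraventricular CRH neurons and the corticosterone rhythm intact. You could wait eighteen months for a false negative.

1. Mate Crh(Cre/+); Bmal1(fl/fl) animals to each other. A quarter of the pups will be Crh(Cre/Cre) knockouts, and their littermates are controls.
2. Genotype for both wild-type and knock-in Crh, since detecting Cre does not count copies.
3. Age Crh(Cre/Cre); Bmal1(+/+) males alongside them. These reveal side effects of the insertion without sacrificing deletion. If they are abnormal, do not rely on homozygotes.
4. Co-stain CRH and BMAL1 in young floxed mice with one and two copies, and repeat in old ones. Findings differ among labs and the evidence is sparse, so let your own sections decide.
5. Sample in constant darkness, because a light cycle can drive these neurons even without BMAL1.

Attribute any effect to CRH cells generally, since this cross also reaches those outside the hypothalamus.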